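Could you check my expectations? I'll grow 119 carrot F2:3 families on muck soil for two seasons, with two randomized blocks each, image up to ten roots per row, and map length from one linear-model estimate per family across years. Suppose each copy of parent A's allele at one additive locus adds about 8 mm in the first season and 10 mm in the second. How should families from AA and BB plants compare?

Families from AA plants should have roots about 18 mm longer, on average, than families from BB plants in your combined estimates.

Selfing an AA plant gives only AA offspring, and selfing a BB plant gives only BB, so the two classes differ by two copies of the A allele. That makes 16 mm in the first season and 20 mm in the second. With the seasons weighted equally, you get 18 mm, or an additive effect of 9 mm per copy. Families from heterozygotes segregate 1:2:1, so their means should fall midway.

Does pooling the years blur this, given that the effect changes between them? It would if the allele reversed direction or worked in only one season. Here it acts the same way in both, and each season's contrast is just 2 mm from the average. All families are grown in both years with the same replication, so a generally better season lifts them all and is absorbed by the year term. One estimate per family is a fair summary.

With 119 families, I'd expect roughly 30 AA, 60 heterozygous and 30 BB. Individual families may overlap because of other loci and plot variation, but the class means should sit about 9 mm above and 9 mm below the heterozygous class.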